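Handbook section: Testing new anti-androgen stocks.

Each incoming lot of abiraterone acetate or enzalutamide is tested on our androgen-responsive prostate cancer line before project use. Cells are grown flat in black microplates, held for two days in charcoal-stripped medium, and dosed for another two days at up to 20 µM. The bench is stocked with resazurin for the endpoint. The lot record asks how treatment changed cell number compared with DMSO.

Enter cell number from DNA content or direct counts. Expect resazurin fluorescence to increase with dose even while DNA and ATP are unchanged or a little lower. Both drugs appear to make each cell reduce more dye, so fluorescence alone could get a good lot rejected as a growth stimulant.

1. Assign matched wells for DNA, ATP and resazurin at every dose. This matters most, because the bias varies with concentration and one correction factor will not cover the series.
2. Titrate seeding density and development time, beginning with 3% reagent for two hours. Comparisons are meaningful only in the linear range, although linearity in untreated cells says nothing about a drug's effect on each cell.
3. Prepare DMSO controls in both complete and stripped serum. Deprivation lowers all three readouts, so only the stripped control isolates the drug's contribution.
4. Add wells holding drug and dye alone. These detect a direct reaction, but they can be perfectly clean while treated cells give an inflated signal.
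5. Inspect morphology before reading, since detachment or patchy seeding affects interpretation.
6. Remove background and convert each readout to a fraction of stripped-serum DMSO. This puts the assays on a common scale.
7. Record R = relative fluorescence / relative DNA. The quantity 100 × (R − 1) is the percentage by which resazurin overestimates cell number as judged by DNA.
8. Repeat independently, because one high ratio may be noise. Log a consistent R above one as increased reducing activity per unit DNA. Log growth only when DNA or counts increase, and death only after a specific assay for it.

Support for this behaviour comes from one laboratory and very few lines. Rerun these checks whenever the drug, line, serum, timing or format changes. In particular, do not assume the rise carries over to small spheroids.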